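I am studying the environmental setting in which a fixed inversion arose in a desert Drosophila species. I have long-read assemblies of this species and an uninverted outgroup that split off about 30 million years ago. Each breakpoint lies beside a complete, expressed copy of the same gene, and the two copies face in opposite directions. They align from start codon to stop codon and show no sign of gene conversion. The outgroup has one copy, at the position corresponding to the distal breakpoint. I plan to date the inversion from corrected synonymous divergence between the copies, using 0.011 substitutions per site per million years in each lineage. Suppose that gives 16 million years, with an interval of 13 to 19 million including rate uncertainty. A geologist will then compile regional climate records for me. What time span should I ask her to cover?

Your estimate measures how long the two copies have been diverging. At 0.011 substitutions per site per million years in each lineage, 16 million years corresponds to about 0.35 synonymous substitutions per site, which is well within the range where correction for multiple hits works. Gene conversion would make the copies look too young, but you see no sign of it. Long reads make a misassembly unlikely, and your interval already includes rate uncertainty. I am content with 13 to 19 million years for the duplication.

Did the duplication happen at the same time as the inversion? It could have. Repair of staggered breaks can invert a segment and duplicate the sequence at its end in a single event, leaving oppositely oriented copies at the two breakpoints. But the gene could also have been copied to the proximal site first, in reverse orientation. Recombination between those copies at any later time would invert everything between them and leave the same general arrangement. Complete, expressed genes could persist for millions of years awaiting such an event.

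The outgroup cannot separate these histories, because it split off well before the duplication and would have one copy under either. Nor would the exchange reset your clock, since a crossover swaps portions of the copies while preserving the differences between them. A duplication 16 million years ago followed by an inversion three million years ago could therefore give exactly your result. If the geologist covered only 13 to 19 million years, you might then explain the inversion with a climate that ended ten million years before it existed.

I am confident that the date serves as an approximate upper limit, but these facts give no useful lower one. Ask her to cover 19 million years ago to the present, at coarse resolution for now. Before tying the inversion to any particular episode, check the breakpoints in closer relatives, since an uninverted species carrying both copies would indicate that the duplication came first.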